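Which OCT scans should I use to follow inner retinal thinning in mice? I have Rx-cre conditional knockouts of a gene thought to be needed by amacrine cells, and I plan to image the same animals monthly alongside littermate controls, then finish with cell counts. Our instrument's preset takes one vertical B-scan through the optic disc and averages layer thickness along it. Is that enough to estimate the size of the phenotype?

Scan along the nasotemporal axis, or acquire a volume, and analyse the nasal side on its own. Rx-cre can remove a gene throughout nasal retina while sparing patches in the rest. Your vertical preset is the optical equivalent of a dorsoventral section, so it may cross tissue where unrecombined cells preserve thickness and make the phenotype look mild.

Log which eye you image, then measure at fixed distances from the disc in mutants and controls. Give nasal and temporal values separately.

OCT cannot show recombination, and the nasal bias comes from observations in just one colony. Check it early by staining oriented wholemounts from spare mutants for the target protein, and move your scans if the deleted region lies elsewhere.

At the endpoint, mark the eyes before removing them and section in the plane you scanned. Count individual amacrine types, since thickness can hide a selective loss. Where a type normally expresses the target in adults, co-stain its remaining cells. Staining identifies escapers, and its absence identifies cells that persist despite deletion.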